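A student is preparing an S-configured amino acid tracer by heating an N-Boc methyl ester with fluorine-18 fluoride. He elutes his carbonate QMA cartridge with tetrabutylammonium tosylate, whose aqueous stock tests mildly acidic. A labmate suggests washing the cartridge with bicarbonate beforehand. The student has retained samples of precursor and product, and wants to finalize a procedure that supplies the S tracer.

**1. Do these choices keep the reaction free of base?**

No. Tosylate pushes basic anions off the resin, so the stock's pH is misleading. Bicarbonate pretreatment makes the eluate even more basic. He should rinse a 46 mg cartridge with just 2 mL of water, although aqueous pH only suggests behavior in acetonitrile and the benefit to stereochemical purity is unmeasured.

**2. Which change matters most?**

He should redesign the precursor. An N-Boc methyl ester readily loses its alpha proton and ends up close to racemic with tosylate or hydroxide. An N-Boc tert-butyl ester suffers a moderate loss, whereas an N-trityl tert-butyl ester can stay essentially enantiopure. Bulk probably shelters the proton, and trityl should acidify it less. If the tracer must be a methyl ester, he could validate N-trityl protection or esterification after labeling.

**3. How can he tell whether it worked?**

The ranking is tentative, so he should resolve a racemic standard by chiral HPLC and then analyze precursor and product. For each, the peak areas give percent enantiomeric excess as 100 × (S − R)/(S + R).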